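Overexpression is meant to reveal what a particular protein does. In fruit fly clock cells, it can redistribute activity between day and night, apparently identifying a regulator. However, unrelated proteins can do this as well, possibly because making them taxes the cell. Controls that make no extra protein miss the distinction.

Chemists feed concentrated acid and base into a shallow dish to make and unmake a surfactant, and see twin whirlpools. These also form without the surfactant's ingredients, possibly driven by buoyancy. The mechanisms differ, but in each case the means of supplying an agent has effects that get attributed to the agent's special properties.

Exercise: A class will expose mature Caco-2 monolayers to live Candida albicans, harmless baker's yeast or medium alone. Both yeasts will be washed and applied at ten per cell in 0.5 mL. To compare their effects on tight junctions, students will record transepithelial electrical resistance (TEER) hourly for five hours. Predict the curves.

Solution: Supplying either species means loading the surface with living particles. That load is the counterpart of the extra protein and the dense feeds, and may affect the reading regardless of species. The analogies cannot give the direction, which has to be known: yeast tend to raise Caco-2 TEER for about six hours, possibly by adding resistance of their own.

Expect both yeast curves to climb above the medium curve. Students might declare both species protective, although C. albicans can already be reducing junction proteins at four hours.

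Neither curve demonstrates tightening or an undamaged barrier. Use TEER before inoculation or with cell-free supernatants, and compare live yeasts by tracer. Add apical Lucifer Yellow at 1 mg/mL, take a starting basal reading, and extend hourly readings to at least seven hours. Expect excess dye passage with C. albicans by about then, and check that the epithelial cells remain alive before blaming their junctions.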